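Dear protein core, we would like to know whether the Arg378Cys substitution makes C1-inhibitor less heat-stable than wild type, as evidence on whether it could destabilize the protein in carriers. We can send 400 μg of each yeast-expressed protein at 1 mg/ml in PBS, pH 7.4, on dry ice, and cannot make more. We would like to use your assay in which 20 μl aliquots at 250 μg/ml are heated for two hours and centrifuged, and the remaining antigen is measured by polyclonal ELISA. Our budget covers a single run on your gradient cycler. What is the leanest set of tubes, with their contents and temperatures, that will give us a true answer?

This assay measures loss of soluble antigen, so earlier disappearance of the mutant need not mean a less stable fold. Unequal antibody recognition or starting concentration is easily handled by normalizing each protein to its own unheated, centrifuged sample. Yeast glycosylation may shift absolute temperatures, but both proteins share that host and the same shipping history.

What if the curves instead came out identical? That would clear the variant only in dilute saline, whereas carriers make it in cells packed with macromolecules. Crowding favors association, and heated serpins are lost by associating, so PBS might conceal a difference. There is no second run in which to ask.

This argues for a crowded condition, but cannot say whether it would affect the mutant more. That part is empirical: Arg378Cys can match wild type in buffer yet prove less stable in about 30% Ficoll. The evidence is narrow and the mechanism uncertain, and only heating both proteins in both media would reveal it. At 5 μg per tube, material allows this.

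Run 56 tubes, using 140 μg of each protein, because PBS alone risks a false negative. Mix 5 μl of protein with 15 μl of either PBS or 40% Ficoll in PBS. Hold duplicates of all four combinations at 4, 45, 49, 53, 57, 61 and 65°C, normalizing each to its own cold tubes. Compare midpoints within each medium. A lower mutant midpoint in Ficoll would support, without proving, destabilization in carriers.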